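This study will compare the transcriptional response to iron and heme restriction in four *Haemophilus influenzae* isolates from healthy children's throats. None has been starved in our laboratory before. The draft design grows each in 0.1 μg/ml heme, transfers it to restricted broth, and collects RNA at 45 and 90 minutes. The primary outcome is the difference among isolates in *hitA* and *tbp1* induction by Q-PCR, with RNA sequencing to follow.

A hasty analysis could report that an isolate regulates these genes poorly when its RNA was simply unreliable. After a low-heme seed, some *H. influenzae* strains give erratic yields by the time counts peak, and the later loss of viability can be modest. Good counts at harvest will therefore not qualify a sample. Seed conditions will be settled before isolates are compared.

**Cultures.** Each isolate will have three independent seeds at 0.1 μg/ml heme and three at 2 μg/ml, the level that preserves viability and transcript consistency in sensitive strains. Seeds will grow for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD. After one wash in phosphate-buffered saline with 0.1% gelatin, about 2 × 10⁷ CFU/ml will enter the same broth with β-NAD and 150 μM deferoxamine, without added heme. Replete controls will run in parallel.

**Measurements.** Viable counts will be taken every 30 minutes to 150 minutes, covering at least 40 minutes after the last collection. Both RNA collections will be assessed for yield, spike-in recovery, and target expression normalized to *gyrA*. The 45-minute sample will not be presumed safe, because the onset of unreliable RNA has not been established.

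**Quality review.** Variable spike-in recovery will be addressed first, by correcting the extraction or increasing input. Any fall in counts will prompt review of the preceding RNA. A fall alone will not exclude a culture whose RNA is consistent and whose regulation is clear.

**Choice of seed.** All isolates will share one heme level, since separate levels would confound isolate with seed. That level will be the lowest that works, because extra heme may reduce the number of responsive genes. If all four pass at 0.1 μg/ml, it will be retained. If any fails, all will move to 2 μg/ml. If failure persists despite good recovery, we will test more seed heme or shorter starvation, and defer sequencing until one condition suits all four.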